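Binding counts exposed sites, and anything that buries them makes a target seem rarer than it is.

Consider nanoparticles carrying a few ligands on tethers no longer than their dense polymer coat. Even a tightly binding protein, supplied in excess, can leave most particles empty, probably because surrounding chains shield the ligands. Shortening the coat improves loading.

A similar pattern appears when the glycoprotein α2δ1 is isolated with its partners. One antibody, directed at an internal stretch, misses it in certain complexes where another antibody finds it, possibly because sugars are in the way. In each case, a good binder overlooks something that is there.

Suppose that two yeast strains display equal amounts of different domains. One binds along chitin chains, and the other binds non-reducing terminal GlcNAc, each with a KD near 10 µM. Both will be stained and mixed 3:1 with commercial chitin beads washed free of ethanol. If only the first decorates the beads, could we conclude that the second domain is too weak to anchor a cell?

The comparison assumes that two different sites are equally available, and will penalise whichever binder has the less accessible one. Chain ends resemble the sparse tethered ligands, with crystalline chitin probably acting as the surrounding coat. The strains resemble the two antibodies: success with one shows that the target is present, but says nothing about access for the other. A shortage of footholds would be misread as a weak domain.

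The conclusion would not follow. Well-displayed end-binding lectins can give no specific adhesion to untreated beads, apparently because a cell cannot engage several ends together. Here the remedy is to generate ends by partial chitinase digestion. Explore 0.1–1 mg/mL mixed endo- and exochitinases at pH 6 and 25 °C for 15, 60 and 240 minutes, since no optimum is established. Keep the beads intact and wash out released sugars. Then judge both strains, beside a non-displaying control, on digested and untreated beads.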